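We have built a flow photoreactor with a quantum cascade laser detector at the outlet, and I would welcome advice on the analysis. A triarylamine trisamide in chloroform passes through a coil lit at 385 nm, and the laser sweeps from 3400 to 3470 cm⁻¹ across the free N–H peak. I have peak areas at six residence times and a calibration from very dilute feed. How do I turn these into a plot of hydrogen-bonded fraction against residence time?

Plot α = 1 − A/(cℓε), taking A as peak area, c as total feed concentration, ℓ as detector path and ε as the integrated absorptivity of fully dissociated feed. Draw every illuminated point as an upper limit.

Your coil photo-oxidises the amine. Even a small radical population can remove several times its share of free N–H signal, probably by gathering neutral molecules into mixed-valence aggregates. Your laser cannot distinguish this from hydrogen bonding, and subtracting radical content will not separate them.

Repeat each residence time unlit, matching temperature and feed age, to estimate dark bonding. Then examine fresh effluent by full-range FTIR, absorption at 820 nm and EPR against TEMPO, working quickly before radicals decay. Oxidised species should appear near 3200 and 1566 cm⁻¹, so those bands do not demonstrate stacking. Compare the normalised 1566 cm⁻¹, 820 nm and EPR curves with your N–H loss. Agreement means oxidation may explain it, and checks assignments that remain tentative.

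Call the trend assembly only if 3290 and 1655 cm⁻¹ rise above the unlit runs and small-angle scattering supports it.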